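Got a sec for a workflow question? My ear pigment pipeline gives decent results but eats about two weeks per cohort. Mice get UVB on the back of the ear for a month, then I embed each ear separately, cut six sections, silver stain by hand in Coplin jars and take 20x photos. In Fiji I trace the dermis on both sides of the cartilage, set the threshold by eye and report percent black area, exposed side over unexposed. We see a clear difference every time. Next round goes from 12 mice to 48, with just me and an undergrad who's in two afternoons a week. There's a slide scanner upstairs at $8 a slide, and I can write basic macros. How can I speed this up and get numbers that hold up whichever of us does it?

Put several ears in each block, scan the slides and replace the by-eye threshold with a fixed one, which removes your main source of operator variation.

1. Embed four ears on edge per block, mixing groups, with the exposed side inked and an asymmetric layout for identification. A histology core can do this if cutting remains the bottleneck.
2. Cut three spaced sections per block. Check in your old data that three give the same answer as six.
3. Stain in a 24-slide rack with fixed time and temperature, including a reference section in every run.
4. Scan at 20x. Twelve blocks at two slides each costs $192.
5. In QuPath, have the undergrad brush in each dermis on coded slides, excluding follicles and folds, then script one threshold across everything. A Fiji macro on exported regions also works.
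6. Export black area, dermal area and ear length for each side, averaging per mouse.

Report melanin per millimetre of ear too, since UVB thickening dilutes percent area. Make some of the 48 mice sham-irradiated controls, because the unexposed dermis can lose pigment as the exposed side gains it, inflating your ratio. That may vary with strain and dose, so compare each side and their per-millimetre sum with the shams. Claim a net gain only if the sum rises.

Before the cohort, scan ten old slides and both analyze them independently. If you differ by more than about 10%, tighten the tracing rules.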